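If injections of empty plasmid DNA slow a mouse tumour, you might hastily credit the DNA sequence. After all, the preparation passes its endotoxin test. Yet detergent extraction largely removes the activity and leaves the sequence alone. The effect probably belongs to a bacterial contaminant that the test cannot see.

Now think about spraying a commercial pesticide in a toxicity test. You weigh carefully and calibrate the sprayer, but the pack can hold substantially less active ingredient than it claims. Every dose then falls short, and the substance looks safer than it is.

Both times, we attribute to a named substance something that belongs to a particular batch. Try that on a new problem.

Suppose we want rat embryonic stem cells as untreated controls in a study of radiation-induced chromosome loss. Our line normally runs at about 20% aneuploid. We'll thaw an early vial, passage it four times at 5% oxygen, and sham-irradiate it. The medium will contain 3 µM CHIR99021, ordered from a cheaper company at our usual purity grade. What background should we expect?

You want to say 20%, but that number comes from a different bottle. The purity grade is our endotoxin test, a reassurance with limited reach. And as with the pesticide pack, every replicate draws on one supply, so their agreement won't warn us. We could underestimate the background, and then blame handling or radiation for the excess.

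The remedies don't transfer, mind you. We have no established cleanup, and correcting the concentration wouldn't remove impurities, which are the suspected cause.

What you have to know is that a different company's CHIR99021 can push these cells to half aneuploid or more in about three passages, while they look perfectly well. Ours may or may not, so measure it. Keep the working stock frozen, split one karyotyped vial between old and new inhibitor, and grow both for at least three passages. Score about 55 metaphases each, blind. Take your background from those fresh counts, and stay with the old source unless you can exclude an unacceptable rise.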